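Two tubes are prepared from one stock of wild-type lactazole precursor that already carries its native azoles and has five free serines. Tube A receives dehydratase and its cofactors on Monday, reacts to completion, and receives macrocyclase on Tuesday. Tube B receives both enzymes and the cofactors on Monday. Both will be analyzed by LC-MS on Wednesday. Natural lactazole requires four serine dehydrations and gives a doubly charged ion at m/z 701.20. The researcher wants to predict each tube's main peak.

Question 1. What will dominate in tube A?

Dha4-lactazole will dominate, at m/z 692.20, or 18 Da below native in neutral mass. It is tempting to think that native azoles ensure a native outcome, but without macrocyclase the dehydratase eventually converts all five serines. An aliquot taken before Tuesday's addition should have lost about 90 Da, compared with 72 Da for the native pattern.

Question 2. What will dominate in tube B, and does that reveal an unreactive site?

The main product will be 18 Da heavy, near m/z 710.21, because one normally dehydrated serine remains. That serine is merely slow, since it reacts under tube A's conditions. Ring closure probably captures the peptide first, although this explanation is inferred from endpoints and would need a time course to test.

Question 3. How should she check the products and obtain native material?

She should extract all three ions with windows of about 0.1 m/z and locate the differences by MS/MS. For native lactazole, she should give unmodified precursor every enzyme at the outset and confirm the product against an authentic standard.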